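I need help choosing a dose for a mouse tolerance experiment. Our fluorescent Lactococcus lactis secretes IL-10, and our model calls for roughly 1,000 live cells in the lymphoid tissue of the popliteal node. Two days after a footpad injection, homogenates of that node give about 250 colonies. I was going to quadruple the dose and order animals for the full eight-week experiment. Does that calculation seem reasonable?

Your colonies come from bacteria that traveled up the leg and stopped anywhere in the tissue you removed. That includes the capsule and incoming lymphatics, which can contribute hundreds to a thousand colonies while the interior stays nearly empty. Quadrupling the dose could therefore meet your target on the plate while delivering almost nothing. Run a small dose pilot first.

1. At each dose, assign some mice to culture and others to histology. Leave the tissue around the histology nodes attached.

2. Keep those nodes at 4°C for 24 hours in 4% paraformaldehyde and another 24 in 30% sucrose. Embed, freeze and cut longitudinally at 10 µm, sampling several depths.

3. Estimate sightings as N × f, where N is the colony count and f is the fraction imaged. At 250 colonies, a fifth of the node gives about 50. Sample more if the cells cluster.

4. Stain with B220, CD3 and DAPI, avoiding the reporter's channel. Include tissue from mice injected with nonfluorescent Lactococcus, and confirm that colonies grown without selection still fluoresce.

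5. Capture complete sections, with their borders, at about 40×. Record each intact bacterium as lying in surrounding tissue, capsule or subcapsular sinus, a B-cell zone, or a T-cell zone. Your dose decision rests mainly on these counts.

6. Calculate each mouse's fraction in the B-cell and T-cell zones. Multiplying the group's typical fraction by its colony count gives a rough guide to delivery. It is only rough, because fluorescent cells are not necessarily alive.

Choose a dose on that basis. If bacteria remain peripheral at every dose, reconsider the route or carrier before ordering animals. The size of this discrepancy is poorly established across species, so rely on your own pilot. Location can also change, so repeat the measurement on any later day that matters to your model.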